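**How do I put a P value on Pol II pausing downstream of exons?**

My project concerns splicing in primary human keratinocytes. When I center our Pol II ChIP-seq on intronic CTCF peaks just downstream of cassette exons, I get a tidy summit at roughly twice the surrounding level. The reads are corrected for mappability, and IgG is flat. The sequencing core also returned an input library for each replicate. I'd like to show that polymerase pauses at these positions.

**Accepted answer**

Draw the same plot with your input first. At intronic CTCF sites it can climb two- to threefold, probably because accessible chromatin is more easily sheared and recovered. That could account for your entire summit. Mappability correction and deduplication don't fix it, IgG can have too few reads to show it, and unbound positions may lack it altogether.

What you need to test is whether Pol II reads per input read increase.

1. Make sure the input matches your cells, protocol and approximate depth. Use one pipeline throughout, remove duplicates within replicates, pool them, and assign each read to its midpoint.
2. For every CTCF site, pick an unbound spot in that transcript, equally far from the corresponding splice site.
3. Total the reads per bin for CTCF ChIP (Ct), CTCF input (It), control ChIP (Cc) and control input (Ic). Graph all four, using broader bins if input is patchy.
4. Graph Ct/It and Cc/Ic. Their quotient, R, is your effect size.
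5. Get each bin's P value from Fisher's exact test on [[Ct, It], [Cc, Ic]]. Test the summit itself by comparing a central window with two flanks, each half its width.
6. Permute the CTCF and control labels, moving each site's ChIP and input together, until the proportion of bins below P = 0.01 steadies. If it clearly tops 1%, be stricter.
7. Check that transcription start sites stay enriched, as they should despite their elevated input.

With R around one, write "no detectable enrichment beyond input." That leaves open pausing at a few loci or at exonic sites.

A larger R isn't proof of occupancy, especially around active promoters or in strongly transcribed genes. Make sure a drop in input isn't responsible. Since a Pol II knockout isn't viable, confirm independently by looking for a sense-strand GRO-seq peak at the same position before you call it pausing.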